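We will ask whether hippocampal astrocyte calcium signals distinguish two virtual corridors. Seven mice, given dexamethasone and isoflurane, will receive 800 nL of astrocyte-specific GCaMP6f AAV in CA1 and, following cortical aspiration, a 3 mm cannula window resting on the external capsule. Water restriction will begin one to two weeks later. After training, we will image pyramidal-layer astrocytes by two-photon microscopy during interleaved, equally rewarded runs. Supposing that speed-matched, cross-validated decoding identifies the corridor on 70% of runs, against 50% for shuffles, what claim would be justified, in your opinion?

The obvious reading is that CA1 astrocyte calcium carries information about which corridor the mouse is in. That would be undermined if the decoder were exploiting another difference between runs, such as locomotion, reward or slow imaging drift. Here, speed is matched, rewards are equal and corridors are interleaved, while cross-validation and shuffling guard against overfitting.

Cortical aspiration and viral expression could also leave astrocytes reactive and alter their signals. However, the same cells under the same window are recorded in both corridors. Their condition does not switch with the corridor from run to run, so it could affect the strength of decoding but could not supply the corridor label.

Provided the advantage is consistent across the seven mice, the straightforward reading holds. The result does not establish that astrocytes compute the distinction or guide behaviour, but it does justify claiming that, in this preparation, their calcium signals distinguish the two corridors with moderate accuracy, beyond what running speed or reward explains.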